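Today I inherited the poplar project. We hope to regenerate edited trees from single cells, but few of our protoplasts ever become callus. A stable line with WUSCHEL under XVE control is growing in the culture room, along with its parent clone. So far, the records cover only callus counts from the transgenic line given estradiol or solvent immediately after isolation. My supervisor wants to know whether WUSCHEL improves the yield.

I can't assume that solvent means the gene is off. XVE may leak, and WUSCHEL is sensitive to dose. The induced-to-solvent ratio is the induced effect divided by the effect of that leak, so a helpful leak could make a helpful gene look inert or inhibitory. Testing only the genotype-by-dose interaction would also miss a gain present throughout. The parent clone must be my reference.

1. I'll follow a pilot culture daily to find the first divisions. My two induction times will be plating and just before that point, when induction may do more good.

2. I'll isolate parent and transgenic protoplasts side by side and plate equal densities, leaving the medium hormones unchanged.

3. Each genotype gets an untreated well. At each time, separate wells get solvent or 0.1, 1 or 5 µM estradiol, all at 0.1% DMSO. If I lack cells for all 18 wells, 5 µM goes first.

4. I'll score calli per protoplast plated on day 14, or on one later fixed day if poplar needs longer.

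5. I'll do three independent isolations, use them as blocks, and average subsamples within wells.

6. Most importantly, I'll test transgenic against parent under every matching treatment, including untreated and solvent, with correction for multiple tests. Only then will I compare within the line to choose a dose and time.

7. I'll measure WUSCHEL transcript by RT-qPCR in parent, uninduced and induced cultures, and plot yield against it. If uninduced cells beat the parent and all induced cultures do worse, the leak may already be optimal.

8. I'll check an independent line, since insertion site or protoplast quality could also explain a difference without estradiol.

The evidence behind this plan is narrow and concerns an auxin gene in Arabidopsis, so my settings are provisional. If uninduced cells match the parent in expression and yield, the solvent comparison will be valid after all.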